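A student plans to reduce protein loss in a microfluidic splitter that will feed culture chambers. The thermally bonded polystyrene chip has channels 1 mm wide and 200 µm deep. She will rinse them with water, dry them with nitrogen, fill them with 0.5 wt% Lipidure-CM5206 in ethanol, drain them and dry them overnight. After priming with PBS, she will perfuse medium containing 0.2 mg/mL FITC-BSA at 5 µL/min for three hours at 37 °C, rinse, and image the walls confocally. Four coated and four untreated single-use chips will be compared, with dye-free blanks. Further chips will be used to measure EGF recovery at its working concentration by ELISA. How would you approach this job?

The step I would examine first is putting ethanol into a bonded polystyrene chip. Alcohols can craze highly stressed plastic, but ethanol is a poor solvent for polystyrene, the fill is brief, and a thermal bond has no adhesive to extract. Significant damage should also be apparent during priming and imaging, so I see little reason to change solvent.

Next I wonder whether the coating could block the channels or wash away. Even if a full channel dried without draining, 0.5 wt% polymer would leave a film averaging roughly half a micrometre or less, against a depth of 200 µm. That should barely affect the flow split. This phosphorylcholine copolymer is water-insoluble and holds onto plastic through its hydrophobic groups. Overnight drying removes the ethanol, and PBS priming hydrates the surface. I estimate wall shear at roughly 0.01 Pa, which is very unlikely to strip it.

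The fluorescence comparison also looks reasonable. Dye-free blanks account for background from the materials, and FITC's pH sensitivity should affect both groups equally under the same rinse. Labelled albumin may adsorb differently from native protein, and rinsing leaves only the more firmly bound fraction, but neither undermines a relative comparison of fouling. Single-use chips remove concerns about carryover and cleaning damage.

The most serious risk would be assuming that abundant albumin predicts the behaviour of a dilute growth factor, since a small adsorbed amount could represent a large share of the EGF. She has already covered this by measuring EGF recovery at its working concentration in separate chips, which directly tests what the culture chambers would receive.

I would go ahead as planned. I am fairly confident that the coating will reduce albumin adsorption and that the ELISA will show whether it also improves EGF delivery.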